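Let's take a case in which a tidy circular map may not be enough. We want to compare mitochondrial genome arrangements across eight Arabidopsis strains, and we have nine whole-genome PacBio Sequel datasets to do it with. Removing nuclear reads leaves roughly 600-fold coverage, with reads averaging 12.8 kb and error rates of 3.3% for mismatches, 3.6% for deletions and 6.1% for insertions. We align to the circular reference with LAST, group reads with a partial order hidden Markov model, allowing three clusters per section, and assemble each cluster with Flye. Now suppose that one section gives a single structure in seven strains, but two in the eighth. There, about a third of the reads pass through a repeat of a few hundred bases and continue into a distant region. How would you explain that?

What we actually observe is single reads that start in one unique region, cross a repeat and end in another. With 12.8 kb reads and a repeat of a few hundred bases, we usually have kilobases of anchor on each side, so 13% error will not systematically misplace them.

If the mitochondria had only one arrangement, could that strain's library produce this? Ligation chimeras do join distant sequences, but at scattered positions, while missed adapters give reads that fold back on themselves. We would see stray junctions with a read or two apiece. Here we have roughly 200 reads making the same connection precisely at a repeat. Standard Sequel genomic libraries also have no PCR step to encourage template switching. And although clustering can split noise into groups, it cannot write a distant flank into the raw reads.

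Could leftover nuclear copies of mitochondrial DNA supply the junction? They would contribute at nuclear depth, probably tens of reads at most, which falls well short of a third of our coverage.

So the eighth strain most likely carries two real mitochondrial arrangements, related by recombination between copies of that repeat. Repeats of this size normally recombine rarely, but here the product has become abundant, through either increased recombination or amplification of an earlier recombinant. We can look for the reciprocal junction, which would favour ongoing exchange. The one-third estimates local abundance in the sampled DNA, without establishing a second complete circle or coexistence within individual plants.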